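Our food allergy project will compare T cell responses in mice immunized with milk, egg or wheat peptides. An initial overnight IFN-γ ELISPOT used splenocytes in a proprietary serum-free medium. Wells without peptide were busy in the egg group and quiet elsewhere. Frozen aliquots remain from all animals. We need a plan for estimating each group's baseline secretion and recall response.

The background tracks the immunogen, yet it has been measured in only one medium, whose ingredients are undisclosed. Egg-peptide immunization may have primed cells against something in that medium, which would leave the other groups unaffected. Simple subtraction could then undercount recall if the same cells respond to both stimuli.

**Primary comparison.** We will assay every animal's thawed cells side by side in the original medium and base RPMI free of serum, albumin and serum replacements. Each will include no-peptide, irrelevant-peptide and matching-peptide wells, incubated for at most 24 hours.

**Endpoints.** For each mouse and medium, we will report background and matching-peptide counts minus background, with no correction factor.

**Decisions.** If background reappears in the original medium but collapses in RPMI with recall retained, all group comparisons will use RPMI. If recall also disappears, we will examine viability and a positive control. If background survives both conditions, we will describe in vivo activation as possible.

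**Limits.** Evidence for this artifact is sparse, and no responsible ingredient is known, so interpretation will await our paired wells.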